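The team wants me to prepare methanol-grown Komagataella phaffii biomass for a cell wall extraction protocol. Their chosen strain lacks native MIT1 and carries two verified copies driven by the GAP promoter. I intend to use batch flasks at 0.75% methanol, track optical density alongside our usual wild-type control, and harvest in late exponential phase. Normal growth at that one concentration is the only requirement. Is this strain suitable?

GAP-driven MIT1 causes slow growth on methanol when a single copy is the only source, because the cells get too little activator. Ours has two verified copies, and in K. phaffii that is enough for normal batch growth. The second copy does not bring back the usual expression peak near 0.1% methanol, but I am collecting cell walls at one concentration and have no use for that response. The wild-type flask already gives me a growth comparison. I will use the team's strain and inoculate as planned.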